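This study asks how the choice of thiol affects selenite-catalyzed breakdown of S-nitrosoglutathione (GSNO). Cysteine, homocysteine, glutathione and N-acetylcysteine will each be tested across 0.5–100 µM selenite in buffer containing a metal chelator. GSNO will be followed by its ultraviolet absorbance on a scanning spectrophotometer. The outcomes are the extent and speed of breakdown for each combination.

Extent will be defined as (A_start − A_min)/A_start, where A is A334 − A500 and A_start belongs to GSNO alone. The minimum and its time will come from spectra taken 30 seconds apart over roughly 30 minutes.

Final absorbance is unsuitable as the default outcome. From about 10 µM selenite upward, GSNO can disappear entirely before secondary products raise the signal to a stable level, despite background correction. Complete breakdown may then be scored as roughly half, reversing the apparent dose response.

Each trace will be classified using its spectra. A rebound with increasing raw A480 will indicate interference, and extent will be labeled a lower bound. A vanished 334 nm band will support completion. A persistent band will indicate remaining nitrosothiol, which is plausible with slow or scarce thiol. Traces still falling at the last scan will be labeled unfinished.

Speed will be compared through b in A(t) = c + a·exp(−bt), excluding all points after each trace's own minimum, since timing varies with thiol. Selenite-free controls will establish background loss, and GSNO-free controls will show product absorbance without being subtracted.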